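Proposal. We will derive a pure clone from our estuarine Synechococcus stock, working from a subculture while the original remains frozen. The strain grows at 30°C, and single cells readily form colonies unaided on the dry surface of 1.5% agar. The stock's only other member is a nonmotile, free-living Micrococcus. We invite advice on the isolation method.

Review. Losing the strain would be most people's concern, but the frozen original protects you. The real question is whether cells separated on a plate will stay apart and survive. Many marine picocyanobacteria need soft agar and bacterial support, and their colonies remain contaminated, probably because bacteria swim to them. Those strains call for a filter over embedded helpers.

Yours grows alone on a firm, dry surface, where its companion will stay wherever the loop leaves it. These are the textbook conditions for streaking. Streak on 1.5% agar, pick an isolated colony, restreak, and finish with your ordinary purity check.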